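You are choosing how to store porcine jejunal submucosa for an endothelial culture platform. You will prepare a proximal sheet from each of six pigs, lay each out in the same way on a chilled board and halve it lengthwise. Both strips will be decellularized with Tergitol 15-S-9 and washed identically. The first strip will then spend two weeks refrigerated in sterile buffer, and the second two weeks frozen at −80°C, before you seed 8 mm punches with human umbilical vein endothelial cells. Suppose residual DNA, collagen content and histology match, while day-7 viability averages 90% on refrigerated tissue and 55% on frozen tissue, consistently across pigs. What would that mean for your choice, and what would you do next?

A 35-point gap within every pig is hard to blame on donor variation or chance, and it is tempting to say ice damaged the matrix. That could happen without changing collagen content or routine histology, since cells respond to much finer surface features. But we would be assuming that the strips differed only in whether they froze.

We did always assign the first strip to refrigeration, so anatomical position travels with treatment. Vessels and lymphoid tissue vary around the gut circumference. What would we see if storage did nothing and one side simply supported cells better? With every sheet laid out alike, the same strip would win in every pig, which is exactly our result. Matching collagen and histology cannot rescue us. We have just allowed that those assays could miss a surface change caused by ice, so they could equally miss one that was there from the start.

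Whether anatomy could supply as much as 35 points is beyond deduction. Experimental work suggests that this tissue has smooth and wrinkled regions that a lengthwise cut can separate, and endothelial survival at a week can be some forty points better on the smooth one. The evidence is limited and the reason unknown. Looking over a fresh sheet would show whether our cut divides it that way.

We should choose neither method yet, because region alone could have produced the gap. Next, we should separate smooth from wrinkled tissue in each pig, randomly assign pieces of each to refrigeration and freezing, and compare day-7 viability within each region.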